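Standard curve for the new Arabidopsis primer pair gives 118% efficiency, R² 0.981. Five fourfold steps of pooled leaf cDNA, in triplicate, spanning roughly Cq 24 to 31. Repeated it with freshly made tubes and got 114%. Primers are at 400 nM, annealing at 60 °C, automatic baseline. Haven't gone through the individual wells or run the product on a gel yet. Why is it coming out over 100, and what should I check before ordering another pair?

My best bet is primer dimer adding signal in the dilute wells, assuming this is SYBR. That brings their Cqs forward and flattens the slope. Fourfold steps should be two cycles apart, so see where yours narrow.

1. Check melt curves, no-template controls and a gel. A small extra product at the dilute end means dimers, so try 200 nM primers and 62 °C. Correct-sized product in the blanks means contamination, so replace water and primer dilutions.
2. Refit without the top standard. If that fixes it, suspect inhibition from reverse transcription carryover and dilute the cDNA further.
3. Inspect baselines and triplicates, since one stray well near Cq 31 can tilt such a short curve.

Then try a wider series using purified amplicon. Reorder only if extra products persist.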